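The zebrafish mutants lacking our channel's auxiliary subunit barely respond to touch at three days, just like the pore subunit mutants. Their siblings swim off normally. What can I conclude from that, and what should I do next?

The auxiliary subunit appears necessary for a normal touch response. The matching phenotype suggests that the channel needs it, but doesn't establish whether it controls trafficking, stability or gating, or in which cells.

- Confirm causality with a second allele or rescue, scoring blind before genotyping. Injected mRNA may fade by day three, so score at two days or use a transgene.
- Check that both subunits are expressed in the same cells by in situ hybridisation.
- Test acoustic startle once siblings show it, around day five. Normal escapes would point towards a sensory defect.
- Examine pore subunit localisation and record currents. Lost surface protein suggests trafficking or stability, whereas normal localisation with altered currents suggests gating.

Double mutants will add little while both singles barely respond.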